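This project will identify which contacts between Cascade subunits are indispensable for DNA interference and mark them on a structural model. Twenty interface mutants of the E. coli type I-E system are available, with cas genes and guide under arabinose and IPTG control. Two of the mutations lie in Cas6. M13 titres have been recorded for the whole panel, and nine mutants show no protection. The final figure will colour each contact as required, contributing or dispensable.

**Rationale.** Contacts will be classified by transformation efficiency. Phage titres can make weakened complexes look dead, presumably because repeated infection masks partial defence. Relying on them could colour contributing contacts as required, despite the parent's large effect against phage.

**Plasmids.** We will prepare an empty vector, a target derivative with the protospacer and a functional PAM, and an otherwise identical escape derivative with a first-position seed mismatch. The backbone will be compatible with resident plasmids.

**Cells.** Mutant, parent and no-spacer strains will receive 1 mM each of IPTG and arabinose before being made competent, so that incoming DNA meets assembled complexes. Each strain will have at least three independent batches.

**Measurement.** Separate aliquots will be electroporated with about 10 ng of each plasmid and plated with selection for it. Efficiency will be expressed as colonies per microgram.

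**Calculation.** Within each batch, I = log10(empty efficiency/target efficiency), which cancels competence. Subtracting the no-spacer value will correct for plasmid preparation quality. Confidence intervals will include scatter in both the mutant and that baseline.

**Controls.** The parent must score near 2, and the escape plasmid must transform like empty vector in every strain.

**Classification.** Any reproducible, target-specific reduction beyond baseline scatter counts as activity. Active mutants resembling the parent mark dispensable contacts, and clearly weaker ones mark contributing contacts. A contact is provisionally required only if the interval includes zero and excludes 0.5, about threefold. Ambiguous mutants will be repeated. Inactive Cas6 mutants will first be retested with guides supplied independently of processing. Poor purification will not count as proof of inactivity.

**Limits.** The 0.5 margin is a working choice, and "required" means that activity was undetectable under these conditions. Evidence that transformation is more sensitive is narrow, so we will check a known weakened control in both assays.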